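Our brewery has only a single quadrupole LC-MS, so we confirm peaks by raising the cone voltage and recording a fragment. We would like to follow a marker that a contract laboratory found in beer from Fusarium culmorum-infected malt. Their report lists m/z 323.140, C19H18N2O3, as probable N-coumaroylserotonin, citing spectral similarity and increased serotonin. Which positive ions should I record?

Normally you would copy the named compound's fragment, 147.044, but that could reject your real marker. Despite the serotonin increase and spectral resemblance, this beer feature can give cinnamoyl at 131.050 instead, because its extra oxygen lies on the amine half. Ask which acyl ion appears in the contractor's sample spectrum. Then record 323.1, 131.05 and 147.04, adjusting the cone voltage on the beer extract. Use the fragment that coelutes with the native precursor peak. If that is 131.05, and spiked coumaroylserotonin elutes separately with 147.04, drop the reported name.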